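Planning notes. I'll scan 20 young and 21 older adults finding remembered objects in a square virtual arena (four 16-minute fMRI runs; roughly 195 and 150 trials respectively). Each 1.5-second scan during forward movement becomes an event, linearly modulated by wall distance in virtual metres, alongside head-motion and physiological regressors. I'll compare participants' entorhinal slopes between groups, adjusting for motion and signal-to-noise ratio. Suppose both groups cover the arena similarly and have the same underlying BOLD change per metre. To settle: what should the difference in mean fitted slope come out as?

Each participant's slope estimates BOLD change per virtual metre from the wall. With distance kept in metres and similar coverage of the arena, that quantity has the same meaning and scale in both groups.

The older adults will supply fewer trials, and presumably about a fifth fewer movement events. Could that alone produce an age difference? It would have to shift the expected value of the slope, but a regression coefficient doesn't grow or shrink systematically with the number of observations. Fewer events simply scatter the estimates more widely around the same true value. Taking trial counts as a guide, the older adults' individual standard errors would be larger by the square root of 195/150, or roughly 14%, other things being equal. Even the smaller dataset should contain many hundreds of movement scans, ample for fitting one modulator.

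Event counts would matter if I compared individual t-statistics or numbers of significant voxels, because those depend on precision. I'm comparing the signed slopes themselves, so the extra scatter only widens the confidence interval a little. There is no need to discard young adults' trials to match the counts.

The difference in mean fitted slope should therefore come out at about zero, with ordinary sampling error in either direction.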